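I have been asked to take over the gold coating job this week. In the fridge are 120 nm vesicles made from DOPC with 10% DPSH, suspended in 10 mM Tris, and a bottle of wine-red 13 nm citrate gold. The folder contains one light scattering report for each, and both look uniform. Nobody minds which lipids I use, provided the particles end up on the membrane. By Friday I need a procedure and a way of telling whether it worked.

My first impulse is to combine the stocks and trust the sulfur. But a bond needs contact, and DPSH also has an anionic phosphate. These vesicles probably sit near −35 mV, and the gold is negative too. The low salt that keeps the colloid stable does little to screen their repulsion. Above all, I need a positive membrane before mixing.

I will start by measuring zeta potential in our Tris. If it is negative, I will extrude a fresh batch of DOPC, DOTAP and DPSH at 65:25:10 by mass, which should read close to +40 mV at pH 7. Then I will pipette 100 µL of it, at 3 mg/mL, into 220 µL of stirring colloid at roughly 1 mM gold atoms. That gets two hours of stirring at room temperature. I will try neighboring ratios and keep the most heavily loaded one that stays dispersed.

Had the composition been fixed, I would have acidified the vesicles until positive, attached the gold, and dialyzed the acid away. I have no need for that here.

What would convince me? A larger fitted vesicle peak would not, since it can drift up by 15 nm with the gold still free. Against bare vesicles and gold alone, I want a Z-average roughly 15–45 nm above the bare value, no separate gold or aggregate peak, and polydispersity around 0.2 or less. I also want zeta potential down to about +15 mV and a plasmon red shift near 10 nm once I subtract the liposome spectrum. A falling Z-average with a broader distribution would suggest free gold.

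These targets rest on one particle size and just two formulations, so mine may differ. Even meeting them will not establish full coverage or covalent bonding. DOTAP can hold gold unaided, so I will prepare a batch without DPSH alongside.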